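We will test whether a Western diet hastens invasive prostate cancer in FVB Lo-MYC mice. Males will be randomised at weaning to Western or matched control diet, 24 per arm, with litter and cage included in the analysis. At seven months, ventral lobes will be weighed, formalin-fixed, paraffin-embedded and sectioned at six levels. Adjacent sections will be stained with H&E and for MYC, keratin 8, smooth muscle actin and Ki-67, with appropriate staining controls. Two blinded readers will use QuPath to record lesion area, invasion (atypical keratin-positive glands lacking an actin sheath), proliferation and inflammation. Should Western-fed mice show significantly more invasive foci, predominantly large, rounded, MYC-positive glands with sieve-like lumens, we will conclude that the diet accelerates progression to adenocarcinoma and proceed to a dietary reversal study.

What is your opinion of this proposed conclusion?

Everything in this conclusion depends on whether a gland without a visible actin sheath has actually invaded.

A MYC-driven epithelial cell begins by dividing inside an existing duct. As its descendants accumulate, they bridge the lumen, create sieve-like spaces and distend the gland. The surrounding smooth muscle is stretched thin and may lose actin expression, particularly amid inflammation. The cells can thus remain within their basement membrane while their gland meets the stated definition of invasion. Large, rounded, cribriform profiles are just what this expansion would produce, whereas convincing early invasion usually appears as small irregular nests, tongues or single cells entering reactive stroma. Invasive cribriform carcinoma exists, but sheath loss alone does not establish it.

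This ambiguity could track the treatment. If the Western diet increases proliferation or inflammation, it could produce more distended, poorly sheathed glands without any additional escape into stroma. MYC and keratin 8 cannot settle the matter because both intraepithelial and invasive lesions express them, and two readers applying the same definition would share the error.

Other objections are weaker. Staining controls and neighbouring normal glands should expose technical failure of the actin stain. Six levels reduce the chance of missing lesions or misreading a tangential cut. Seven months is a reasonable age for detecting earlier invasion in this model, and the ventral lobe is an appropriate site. What, then, distinguishes a confined gland once its sheath has gone? That cannot be worked out from principles. Experimental evidence in these mice, though limited, suggests that pre-invasive cribriform lesions often lose nearly all their actin but usually retain some basal cells, so the planned definition risks counting them as cancer.

Revise the scoring before drawing the conclusion. First, stain adjacent sections for keratin 5 or p63, checking that benign glands label. Next, use actin gaps to locate suspect borders and search these for flattened basal cells. Score contained glands retaining any as cribriform intraepithelial neoplasia, and list small stromal buds separately as apparent microinvasion. Finally, count carcinoma only where infiltrating glands lack basal cells on two levels, and compare the diets on that count.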